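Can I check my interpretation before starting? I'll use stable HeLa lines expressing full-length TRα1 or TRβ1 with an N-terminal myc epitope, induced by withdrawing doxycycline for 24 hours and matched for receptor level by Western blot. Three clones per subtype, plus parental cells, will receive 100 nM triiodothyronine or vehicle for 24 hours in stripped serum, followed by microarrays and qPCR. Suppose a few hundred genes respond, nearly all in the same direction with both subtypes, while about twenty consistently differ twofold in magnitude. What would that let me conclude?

The two receptors have very similar DNA-binding domains and recognise similar response elements, so extensive overlap is biologically reasonable. Parental cells identify responses independent of the introduced receptor, while three clones per subtype make integration effects an unlikely source of consistent differences.

The myc epitope could alter regulation, since it adjoins the N-terminal activation region where the subtypes differ most. However, it is only about ten residues long, lies away from the DNA-binding and hormone-binding domains, and is present on both proteins. To mislead, it would have to erase a large set of subtype-specific responses, or selectively alter twenty genes, while leaving hundreds intact. That is unlikely, and the shared tag also makes the Western comparison more trustworthy.

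Small residual differences in receptor level could affect magnitude. These would tend to favour one subtype broadly and track expression across clones, whereas a reproducible twofold difference confined to about twenty genes points to gene-specific behaviour. At 100 nM, triiodothyronine should saturate both receptors, so hormone affinity is not a likely explanation either.

The result would support the conclusion that TRα1 and TRβ1 regulate largely the same genes in these HeLa cells, with subtype-dependent differences in response strength at a small subset. Those twenty are quantitative preferences, not exclusive targets, and qPCR of both vehicle and treated samples will show whether they arise from basal repression or hormone-induced expression. The conclusion applies to this receptor level and saturating hormone, and the 24-hour responses will include indirect targets.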